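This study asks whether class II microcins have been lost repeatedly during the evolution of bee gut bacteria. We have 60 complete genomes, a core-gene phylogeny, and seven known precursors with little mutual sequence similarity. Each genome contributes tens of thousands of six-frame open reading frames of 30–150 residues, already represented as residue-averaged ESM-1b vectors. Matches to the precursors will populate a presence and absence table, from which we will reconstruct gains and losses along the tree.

Every missed peptide could be counted as an evolutionary loss, so detection will be validated before reconstruction.

We will rank frames by ascending Manhattan distance, Σ|qᵢ − xᵢ|, between the unscaled query and candidate vectors. Cosine will not supply absence calls, because at genome scale it can overlook a real microcin with all seven queries. Unit normalization followed by Euclidean distance would inherit the same misses.

Support for this choice is narrow, and experience elsewhere is mixed. We will therefore require known precursors to recover one another in the top five against entire genomes, excluding self-matches.

Frames that rank in the top two for several queries, ahead of a clear gap, will be checked for a double-glycine-type leader and nearby export genes before being scored as putatively present. A genome will be scored "not detected" only after the control passes. If a separate search finds the peptidase-containing ABC exporter but we have no candidate, its state will be coded as unknown. We will then reconstruct gains and losses, and report which depend on those uncertain genomes.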